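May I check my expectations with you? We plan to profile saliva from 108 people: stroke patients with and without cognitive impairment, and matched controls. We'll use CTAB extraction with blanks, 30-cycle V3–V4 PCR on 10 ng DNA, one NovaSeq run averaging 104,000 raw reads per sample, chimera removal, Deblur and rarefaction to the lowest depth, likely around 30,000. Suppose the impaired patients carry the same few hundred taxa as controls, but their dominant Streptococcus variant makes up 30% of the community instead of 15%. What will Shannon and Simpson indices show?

Let's write down what these indices respond to: each variant's share of the reads. Both depend on evenness, so identical lists of taxa can give different values. We'll take the dominant variant from 15% to 30% and shrink everything else proportionally.

For Simpson, we sum the squared shares. Our variant's contribution quadruples from 0.0225 to 0.09. If the others contribute an illustrative 0.02 in controls, they fall to about 0.014, and the total goes from roughly 0.04 to 0.10. For Shannon, if the remaining community has an internal diversity of about 4 in natural-log units, the overall value falls from roughly 3.8 to 3.4.

Could limited depth create or hide that difference? At 30,000 reads, we still have 25,500 for the other taxa in controls and 21,000 in impaired patients. A taxon at 0.05% in controls gives about 15 reads versus 12, so we detect it in both. We lose a few at the very rare end, but they contribute little to Shannon and virtually nothing to Simpson.

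We might also wonder about CTAB lysis of tough streptococcal walls, or bias over 30 PCR cycles. Either can shift the measured percentages, but with the same protocol throughout, we'd need severe under-recovery of this variant to erase the contrast. That is unlikely, since streptococci are readily recovered from saliva. If the communities were truly alike, those shared biases would leave the groups overlapping.

So we expect lower diversity in the impaired patients on both measures, driven by reduced evenness with nearly unchanged richness. Roughly, Shannon falls by 0.4 natural-log units, or 0.6 bits, and Simpson expressed as 1 − D falls from 0.96 to 0.90. If the software reports Simpson's dominance D itself, that number rises, with the same meaning.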